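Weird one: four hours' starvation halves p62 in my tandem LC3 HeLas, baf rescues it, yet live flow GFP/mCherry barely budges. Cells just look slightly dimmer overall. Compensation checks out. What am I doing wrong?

Probably nothing at the bench. Your p62 result says flux is working, and the dimming suggests that the ratio is cancelling it. Lysosomes quench GFP but then degrade mCherry too, so early on both colours can fall almost together. That doesn't hold in every line, so check yours.

Start with the files you have and look at each colour's median separately. If both fall and baf restores them, score GFP loss as autolysosome formation and mCherry loss as degradation. If the dimming persists in baf, it's more likely that starvation is slowing protein synthesis and shrinking the cells. To correct for that, treat cells expressing mCherry-GFP without LC3 in parallel. For each colour, divide starved/fed in your LC3 line by starved/fed in the control line, and subtract the result from 1.

Live flow also counts all the reporter, so a large cytosolic pool can swamp the fraction reaching lysosomes, especially in bright cells. Calculate GFP/mCherry per live singlet, view it on a linear scale, and compare fed, starved and starved plus baf within low, medium and high expressers, staying well above autofluorescence. If the dimmer cells show a shift that baf blocks, sort that population and use it from now on.

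Also look at fed cells live under the microscope. Plenty of red-only puncta would mean that accumulated mCherry is narrowing your window, so keep cultures subconfluent and regularly fed for several days beforehand.

Next time, wash twice before adding EBSS and try 4 and 8 hours, with and without 100 nM baf, plus overnight 250 nM Torin 1 as a positive control. Harvest quickly and keep the cells cold. Split each sample, running half intact and briefly treating half with 0.05% saponin in PBS to release cytosolic LC3. Saponin can disturb lysosomal pH, so read retained fluorescence with and without baf in that half, rather than relying on the ratio. Avoid fixing the intact half, since that can revive quenched GFP.

If the window stays small, count red-only puncta by live imaging or use the HaloTag-LC3 processing assay, whose pulse label makes it largely independent of changes in synthesis.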